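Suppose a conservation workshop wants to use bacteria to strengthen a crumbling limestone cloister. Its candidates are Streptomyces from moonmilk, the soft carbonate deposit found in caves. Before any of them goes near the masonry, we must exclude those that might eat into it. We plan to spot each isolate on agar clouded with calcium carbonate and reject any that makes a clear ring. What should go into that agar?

Many of you will say glucose, because sugar yields acid and acid attacks limestone. It sounds like the toughest test we could set. Yet on minimal agar, glucose shuts down clearing in many of these organisms. Put in 5 g/l and your list of dissolvers shrinks to roughly a third of its length. Most of the strains you meant to reject could pass.

So write this down: minimal agar, 2 g/l calcium carbonate, no added sugar. Spot the isolates, hold them at 28°C, and read the rings at four weeks. Record growth too, since a spot that never grew tells you little.

Does sugar ever help? Yes. On very dilute nutrient agar, some strains need it to clear, although that recipe uncovers far fewer dissolvers overall. And around one strain in ten shows its ability only with glucose, which matters when a historic building is at stake.

A ring is a warning, and does not prove damage to real stone. For our cloister, we will make the sugar-free plate the primary test, add a second with 5 g/l glucose, and send forward to stone trials only those candidates that grow and clear neither.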